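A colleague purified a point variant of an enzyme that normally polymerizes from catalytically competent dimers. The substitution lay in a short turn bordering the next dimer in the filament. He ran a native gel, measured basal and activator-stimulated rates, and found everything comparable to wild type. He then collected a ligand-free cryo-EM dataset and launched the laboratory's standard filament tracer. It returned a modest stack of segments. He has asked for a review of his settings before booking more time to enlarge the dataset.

Carrying over the wild-type tracer after normal biochemistry is the customary approach, but it assumes filaments that none of these assays demonstrated. Dimers can turn over substrate and respond to activator without polymerizing, and oligomers in a gel need not correspond to long polymers in ice. The existing images may be full of small particles that the tracer ignored. He should work through the following before collecting more.

First, he should locate the residue in the filament structure. If it touches the neighbor, supports a backbone contact or reorients on assembly, it belongs to the interface, even outside the main oligomerization loop. Its position in that turn makes this likely.

Second, he should measure unfolding beside wild type and, if available, a nonpolymerizing control. Subtracting the wild-type melting temperature from the variant's gives ΔTm. If heating releases autoinhibition, he should also compare half-activation temperatures after preheating. A fall of several degrees or more is a warning, although a less stable domain could also explain it.

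Third, and most importantly, he should repick the micrographs with a blob matched to the free dimer. The box should span about 1.5–2 times its longest dimension. A second, larger pick will catch tetramers. Neither set should have helical symmetry imposed.

Fourth, he should judge the population from raw images and reference-free classes, retaining the tracer only if real filaments are visible. Wild type frozen in identical buffer at equal concentration will show whether their absence is peculiar to the variant. Mass photometry or a concentration series can help tell weak association from grid damage.

Finally, each ligand condition needs its own solubility check and screen, because activator may change assembly or precipitate the protein.

Imaging support for this advice is limited, and altered interfaces sometimes hold. His grids must decide, and they will not establish what happens in cells.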